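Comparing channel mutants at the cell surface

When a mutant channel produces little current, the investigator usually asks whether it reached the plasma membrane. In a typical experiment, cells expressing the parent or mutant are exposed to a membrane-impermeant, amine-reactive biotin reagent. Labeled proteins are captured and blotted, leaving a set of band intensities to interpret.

These intensities track delivery only when labeling efficiency is adequate and comparable. Lipid-tagged mouse TMC1, for instance, reaches the surface yet labels poorly, probably because its lysines are inaccessible, although this remains untested. Require exposed extracellular lysines in the exact construct's predicted structure, mutations that leave them undisturbed, and much stronger labeling of a known surface version than an ER-retained one. Failing that, measure confocal colocalization with a plasma membrane marker: marker intensity where both channels exceed threshold, divided by total above-threshold marker intensity. This resolves large differences, which plasma membrane fractionation should confirm.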